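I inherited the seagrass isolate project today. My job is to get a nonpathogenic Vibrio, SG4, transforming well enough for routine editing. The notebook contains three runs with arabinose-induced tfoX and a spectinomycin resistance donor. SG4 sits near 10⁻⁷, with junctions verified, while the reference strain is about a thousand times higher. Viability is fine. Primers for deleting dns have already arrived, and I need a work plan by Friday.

The usual move would be to remove the nuclease, but that assumes tfoX has fully switched on competence. I have no evidence that it has. Uptake and integration genes also need QstR, whose expression often depends on quorum sensing. Preserving donor DNA may achieve little if the cells barely import it.

SG4's verified colonies make it a good rescue candidate, so I'll start by adding qstR downstream of tfoX under the same promoter. I must retain tfoX, since qstR does very little alone.

Both strains will get empty vector, tfoX or the pair, followed by 300 ng of donor with their own 3 kb arms. I'll plot replicate ratios of resistant colonies to viable cells on a log axis. A jump in SG4 would point to limiting QstR, while the reference should barely move.

I can't promise a gain, because the precedent is slim. If SG4 stays low, I'll try a LuxR-responsive reporter in dense culture and consider deleting luxO only if it is dim. After that I'll measure competence transcripts. Normal induction would be my reason to use those dns primers.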